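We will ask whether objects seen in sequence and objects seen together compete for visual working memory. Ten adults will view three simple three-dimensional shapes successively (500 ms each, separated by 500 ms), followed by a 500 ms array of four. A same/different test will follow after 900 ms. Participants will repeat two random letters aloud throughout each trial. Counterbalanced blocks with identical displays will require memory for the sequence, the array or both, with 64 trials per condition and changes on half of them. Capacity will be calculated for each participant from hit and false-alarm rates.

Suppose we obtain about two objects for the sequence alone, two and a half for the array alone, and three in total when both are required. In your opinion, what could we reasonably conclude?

I'll follow a shape from the screen to the capacity estimate. It first has to be encoded, and 500 ms is ample for one simple shape and adequate for four. It could then be turned into a name, but repeating letters aloud occupies the rehearsal that would keep that name alive. An occasional label might survive. To create the gap between the 4.5 objects expected from independent stores and the three observed, though, naming would have to add about 1.5 objects across the single tasks and nothing in the combined task. With the same suppression throughout, I find that implausible.

Next the shape has to survive until the test. Sequence items could fade or be overwritten by the array, but the displays and delays are identical when only the sequence matters. Those losses are therefore already included in the estimate of two. The additional loss arises from having to remember both sets.

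Finally, the shape is compared with the test, and the response becomes a hit or false alarm. Preparing for two possible tests could cost something apart from storage. However, the sets are encoded at different times and only one response is needed, so I doubt that this accounts for a full third of performance. Provided each component is scored with its own set size and the formula suited to the probe, the estimates can be added. Neither single-task value is at its ceiling of three or four.

I would conclude that sequentially and simultaneously viewed objects compete substantially for visual working memory. A total of three is well below 4.5 and close to the better single-task value, as expected from a largely shared capacity. The extra half object doesn't establish a separate store, since it could reflect sampling error or seven items filling memory more reliably than three or four.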